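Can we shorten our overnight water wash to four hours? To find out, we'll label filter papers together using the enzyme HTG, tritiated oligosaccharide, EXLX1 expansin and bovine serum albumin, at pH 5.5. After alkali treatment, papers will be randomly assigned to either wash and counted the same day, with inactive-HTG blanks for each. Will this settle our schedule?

Best answer: Counter drift needn't trouble you, as everything is counted together. You do have a helper protein working at its partner enzyme's optimum, and such conditions can hide the helper's contribution. Expansin's stimulation of HTG is indeed insignificant at pH 5.5, for unknown reasons, so anyone measuring it should start at 4.5 and keep albumin in.

But that only misleads a comparison in which expansin differs. Your papers all get the same reaction, and differ only afterwards. However little expansin contributes, it contributes equally to both groups.

Go ahead at pH 5.5, in triplicate. Adopt the four-hour wash if it leaves blanks as low, and labelled papers as consistent, as the overnight one.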